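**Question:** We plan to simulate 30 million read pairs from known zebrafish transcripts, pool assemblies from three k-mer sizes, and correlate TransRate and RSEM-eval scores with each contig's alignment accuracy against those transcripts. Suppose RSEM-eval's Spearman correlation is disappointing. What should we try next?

**Best answer:** Many would blame annotation errors, but your reads come from the reference itself, so the truth is exact.

Look instead at the pooling, which adds claimants to a fixed supply. Whichever claimant loses will look poor, however sound it is. Enzymes anchored together on yeast fat droplets can yield less than the best one anchored alone, probably because surface runs short.

Your contigs compete for reads. An accurate contig contained in a longer one can lose them all and get a bottom score. Alignment accuracy ignores redundancy, so you could reject a tool that grades everything else well.

Next, flag contigs at TransRate's minimum or at or below zero in RSEM-eval. Confirm that the accurate ones are contained in others and nearly readless. Remove those flagged by either tool, recalculate both correlations, and report them beside the originals, because the ranking can reverse. Name a winner only if both analyses agree.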